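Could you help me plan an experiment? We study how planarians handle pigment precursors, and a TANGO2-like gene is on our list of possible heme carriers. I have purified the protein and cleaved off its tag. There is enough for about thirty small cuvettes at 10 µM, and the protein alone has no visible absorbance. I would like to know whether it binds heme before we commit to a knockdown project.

Most people would start by adding increasing amounts of hemin and scanning a few minutes after each addition. That could spend your protein on a false negative. In this family, ferric hemin can take upwards of four hours to give a Soret band, whereas DTT can bring out an earlier, stronger one. The timing is known mostly from a bacterial relative, so give one day to finding yours.

1. Make two mixtures of 10 µM protein and 10 µM fresh hemin, one containing 5 mM fresh DTT.
2. Give each its own protein-only and hemin-only controls, since DTT can change heme by itself.
3. Keep everything dark at 20 °C, scanning 300–600 nm at the start, at 30 minutes, and hourly through hour six.
4. Subtract both buffer-corrected controls and follow the band near 412 nm.
5. Only then titrate, using separate tubes, the better condition, and the time needed to plateau.

Confirm any signal independently. Slow binding alone would not show that the protein carries heme in your animals.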